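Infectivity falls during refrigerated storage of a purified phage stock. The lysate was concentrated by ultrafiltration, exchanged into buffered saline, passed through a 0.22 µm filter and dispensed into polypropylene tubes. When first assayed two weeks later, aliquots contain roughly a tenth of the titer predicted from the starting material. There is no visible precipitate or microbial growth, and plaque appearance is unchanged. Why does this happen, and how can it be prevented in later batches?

The phage may well have been lost during preparation rather than storage. The first assay came at two weeks and was compared with a prediction, so the two cannot yet be distinguished. These are the causes I would consider, in order.

1. Phage was lost in ultrafiltration or sterile filtration. Particles stick to membranes, and clumps formed during concentration are removed at 0.22 µm. Concentrate only 10 to 20-fold, never to dryness, and recover a buffer rinse of the membrane. Let the concentrate disperse overnight in the cold, then use a prerinsed, low-binding PES filter.
2. The saline lacks stabilizers. Many phages need divalent cations, which the exchange removes. Use SM buffer (50 mM Tris at pH 7.5, 100 mM NaCl and 8 mM magnesium sulfate), adding 1 to 2 mM calcium if your phage needs it. Avoid adding calcium to phosphate buffer, where it precipitates.
3. Phage adsorbed to the tubes. Purified, dilute stocks can lose substantial titer on polypropylene. Use glass or low-binding tubes, and add 0.01% gelatin or Tween 20 if the application allows.
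4. Particles aggregated during storage. An invisible clump gives one normal plaque. Keep the salt near 100 to 150 mM and store the stock less concentrated.

The quickest test is a small repeat batch, titered before and after concentration, after exchange and immediately after filtration. Include the permeate to catch a leaking or overly open membrane, and compare total PFU, since volumes change. Split the product between saline and SM, each in ordinary and low-binding tubes, and assay on days 0, 2, 7 and 14. Plate the original lysate alongside to control for assay drift.

A deficit on day zero identifies processing. A later decline prevented by SM points to the buffer, while one prevented by changing tubes points to adsorption. If neither helps, keep the master stock as filtered lysate and trial freezing at −80 °C in 15% glycerol. Meanwhile, retiter your present stock, which remains usable if it has held steady and is concentrated enough.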